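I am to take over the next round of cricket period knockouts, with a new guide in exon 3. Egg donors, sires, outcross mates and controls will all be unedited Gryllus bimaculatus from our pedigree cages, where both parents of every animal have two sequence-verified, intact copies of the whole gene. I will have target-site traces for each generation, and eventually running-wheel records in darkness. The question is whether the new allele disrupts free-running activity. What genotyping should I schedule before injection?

What matters first is whether a normal trace could be coming from just one chromosome. That is a concern in unverified stock. One white-eyed colony of this cricket has a natural null deletion in period that prevents exons 2 and 3 from amplifying. Homozygotes look like failed PCRs, and heterozygotes should read as wild type. If I were taking animals from an undocumented bin, I would need to check copy number wherever the sequence showed only one allele.

Here the pedigree answers the question. Each animal is unedited, and both its parents have two intact copies across the gene, so there is no such deletion for it to inherit. That covers the outcross mates and controls as well as the animals supplying eggs. Setting up qPCR for them would only repeat what is already established.

I will amplify and sequence the exon 3 target as usual, repeating the extraction or PCR if a control reaction fails. Once I have confirmed the guide match, I will set up the pairs and book the injections.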